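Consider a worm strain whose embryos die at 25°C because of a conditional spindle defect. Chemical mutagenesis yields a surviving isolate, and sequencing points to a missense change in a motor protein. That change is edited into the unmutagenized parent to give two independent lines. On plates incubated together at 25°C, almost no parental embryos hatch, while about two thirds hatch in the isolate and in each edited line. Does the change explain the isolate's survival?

Start from how a hatch count arises. In a simple model, an embryo hatches when its spindle function exceeds a threshold, H. Let P be parental function at 25°C, c the gain from the candidate, and b the gain from other variants in the isolate. Embryos scatter around these averages.

The screen demands only that P + c + b be high enough for survival. An edited line has P + c. If b is substantial, P + c can lie well below H, so almost nothing hatches although c is positive. In that case, you would cool in 0.5°C steps, raising P until parental survivors appear and c can show.

Here, however, the edited lines hatch as well as the isolate at 25°C. Both are at about two thirds, where a difference in function should be visible. Thus P + c is approximately P + c + b, and the background contributes little.

The ordinary comparison is therefore enough. Divide hatched embryos by embryos laid for each mother, compare the edited lines with the parent at 25°C, and report that the change is sufficient for rescue.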